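Anyone running protein gels would assume that SDS frees DNA from a glutaraldehyde-fixed complex, since that fixative hardly reacts with duplexes. But I read that short DNA stays with fixed p53 on cold gels. Nobody knows what holds it.

Vesicle researchers likewise expect Tween-20 to wipe out an assay that detects two proteins on one membrane particle. The reading can rise instead, probably because the pieces still bear both. In both cases, the detectable part outlasts the treatment.

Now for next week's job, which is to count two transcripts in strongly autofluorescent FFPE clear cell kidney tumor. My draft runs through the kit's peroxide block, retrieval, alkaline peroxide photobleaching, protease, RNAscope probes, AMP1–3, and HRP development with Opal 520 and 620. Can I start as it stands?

I've front-loaded the harsh step as if bound reagents couldn't take it, just the assumption that fails above. My equivalent of the retained DNA and marked fragments is the amplification tree. Detergent tolerance says nothing about peroxide, but modest direct evidence says that bleached trees still give countable spots. Early bleaching hurts staining, probably by degrading RNA, so my draft would undercount.

I'll move the photobleach between AMP3 and the first HRP reagent, before any dye, leaving the kit's block in place. I'll use fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS for 30 minutes on the white lightbox, then rinse thoroughly. First I'll check PPIB counts on bleached and unbleached neighbors.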